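Magnesium-free buffer is meant to unblock NMDA receptors, so that their effect on hormone release can be tested. Cultured intestinal glands can detach in it, probably because their adhesion proteins need magnesium. Low hormone readings then reflect missing cells. Any assay that changes the liquid over an attached layer risks measuring only the remainder.

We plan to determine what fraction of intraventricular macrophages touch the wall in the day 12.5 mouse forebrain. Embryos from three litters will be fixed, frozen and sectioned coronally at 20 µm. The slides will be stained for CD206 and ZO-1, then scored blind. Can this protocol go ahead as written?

The macrophages, like the glands, face repeated changes of solution with only their own adhesion to keep them in place. On cryosections they come away and collect on the glass, so the attached fraction will read too low, suggesting a floating population where most cells really adhere.

Unlike the glands, they have no known buffer remedy. Replace the cryosections with 500 µm vibratome slices, cut from an agarose-embedded brain with unopened ventricles. Cutting exposes the lumen, so re-embed each slice in agarose with as little rinsing as possible, and only then immunostain. This keeps the cells near their living density and position. Score attached and free cells separately, below the cut faces.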